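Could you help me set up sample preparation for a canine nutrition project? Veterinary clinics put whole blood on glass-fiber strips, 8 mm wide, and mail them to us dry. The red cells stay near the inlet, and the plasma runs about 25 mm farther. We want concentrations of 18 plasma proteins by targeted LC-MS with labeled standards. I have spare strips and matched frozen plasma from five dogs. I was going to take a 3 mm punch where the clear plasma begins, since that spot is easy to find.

Change the sampling position first. The 5 mm of plasma next to the red cells can yield nearly twice as much protein per area as the rest, so your punch would probably overestimate concentrations. Abundant and scarce proteins are affected alike, and a clean color or a passed hemolysis check will not warn you.

1. Map triplicate strips from at least two dogs. Cut consecutive 5 mm sections from the red-cell edge, compare recovery per area before normalization, and find where it levels off. The distances below rest on limited human evidence from one design, so they need checking in dogs.

2. Unless the map disagrees, cut across each strip 5 mm and 20 mm beyond that edge, staying within the plasma. Discard the first band and extract the entire 15 mm piece. Recovery still declines gently along it, so keep the position fixed and avoid punches. You are unlikely to lose a target, because the proteins in the first band also occur farther along.

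3. Calculate plasma volume as area × calibration factor. Your piece covers 1.2 cm², which would hold about 9.4 µL at one device's factor of 7.8 µL/cm². Determine your own factor against the frozen plasma.

4. For each strip, plot every protein's relative deviation from its replicate mean. If they shift together, use normalized response = response × (mean total protein across strips / this strip's total protein). Retain the raw values, since normalizing across dogs erases real differences in total protein.

5. Require a coefficient of variation below 20% for each target, and inspect its strip-to-liquid ratio in all five dogs. Excellent overall correlation can conceal twofold errors. Expect red-cell proteins such as hemoglobin to read high, and verify recovery of hydrophilic or nucleic-acid-binding targets.

Map again if the membrane or blood volume changes, or if you encounter unusual hematocrits or shorter plasma zones.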